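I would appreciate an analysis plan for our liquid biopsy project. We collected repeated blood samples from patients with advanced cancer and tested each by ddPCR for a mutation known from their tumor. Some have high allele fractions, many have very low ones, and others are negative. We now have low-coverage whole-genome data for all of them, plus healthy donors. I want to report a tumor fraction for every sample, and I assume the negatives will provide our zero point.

Your proposed zero point rests on one locus per patient. Plasma negative at that locus can still contain substantial tumor DNA, so the ddPCR detection limit sets no ceiling. The first three steps matter most.

1. Run ichorCNA with low-purity initialization and a normal reference panel, leaving plot space for tens of percent. Low-burden samples may plateau near 5%, even at 6×, or fall below 3% or to zero. Why labs differ is untested, and zero does not establish absence.

2. Measure your floor with healthy samples kept out of the panel and patient samples known independently to have little disease. Include both, because healthy samples can score several points lower.

3. Regard negatives clearly above that floor as possible ddPCR misses. Look for support in matched tissue profiles, adjacent draws and the clinical history. The chance of sampling no mutant molecules is about exp(−300 × nanograms assayed × expected allele fraction). With 5 ng and an expected fraction of 0.05, that is exp(−75), which rules out scarce input.

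4. Split the positive allele fractions into quartiles and correlate the assays within each, since high values can conceal poor agreement lower down. Wherever ichorCNA flattens while allele fractions keep falling, report it as unquantifiable.

5. For numbers below the floor, calculate GC-corrected ratios of short (100–150 bp) to long (151–220 bp) fragments in 5 Mb bins. Train a random forest to predict ddPCR allele fraction from their first two principal components, chromosome-arm aneuploidy summaries and the weights of a normal mixture fitted to fragment lengths. Double its output to approximate tumor fraction for diploid heterozygous mutations.

6. Validate by leaving out whole patients, and assess the low range separately, expecting only moderate agreement there.

The two sequencing estimators share reads and lean on copy number, so their agreement is not independent proof. Performance is unestablished for early cancer, residual disease and tumors with few copy number changes.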